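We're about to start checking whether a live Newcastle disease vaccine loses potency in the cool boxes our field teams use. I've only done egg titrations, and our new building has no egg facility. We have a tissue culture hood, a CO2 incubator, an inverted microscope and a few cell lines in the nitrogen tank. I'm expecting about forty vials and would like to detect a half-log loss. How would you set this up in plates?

I'd run a 96-well TCID50 on adherent Vero cells. Lentogenic strains such as LaSota can leave DF-1 chicken fibroblasts looking normal and only round up scattered HEK293 cells, so you miss positive wells and underestimate titer. Check the strain first, because lentogenic vaccines, including B1, need trypsin to spread. Use serum-free VP-SFM with glutamine and 1 µg/mL TPCK trypsin, dropping toward 0.5 if uninfected cells suffer.

Visibility varies with virus and medium, so Vero may not be best for yours. Pilot the actual vaccine at tenfold dilutions on Vero and your other lines, such as BHK-21, and choose clear damage, the highest titer and healthy controls.

Seed about 15,000 cells per well the day before and wash off any serum. Reconstitute each vial identically, keep it on ice and inoculate promptly. Run half-log dilutions around the endpoint, with eight wells of 100 µL each plus uninfected controls given the same trypsin. Incubate at 37°C in 5% CO2 and read on days four and seven, scoring aggregates of rounded cells or monolayer disruption absent from controls. Confirm doubtful wells by hemagglutination of the supernatants with chicken red cells, or immunostain if that is ambiguous.

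Calculate titers by Spearman-Kärber. Repeat titrations often differ by 0.2 to 0.3 log, so titrate each vial in duplicate and compare groups of five or six vials. Include properly refrigerated vials from the same lot in every run, and put a temperature logger in each cool box.

Before using field samples, check that the assay detects a threefold dilution, which mimics your half-log loss. Report loss relative to the controls, since TCID50 won't match the label's EID50. If you need a formal potency result, or the strain grows poorly, send vials to a lab with eggs.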